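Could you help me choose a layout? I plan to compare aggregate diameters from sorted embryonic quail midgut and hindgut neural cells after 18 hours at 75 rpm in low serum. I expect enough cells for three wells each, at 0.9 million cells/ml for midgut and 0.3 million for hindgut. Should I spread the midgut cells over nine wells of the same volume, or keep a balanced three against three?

With three against three, your groups would differ in concentration as well as origin. Wherever clusters draw on a fixed supply and merge poorly, their size can depend on how many get started. A crowded suspension may start so many that the supply runs out while all are still small.

Your supply is the free cells, and merging is hindered by the poorly adhesive shell of crest cells that forms around each aggregate. That account of the density effect is untested, but the direction is known: the denser midgut wells should give smaller aggregates, which you could mistake for a regional difference in adhesion.

Although these aggregates limit their own growth, they have no fixed size. Diameter at 18 hours is similar from about 0.17 to 0.5 million cells/ml and falls above that, so number should rise faster than cell input. Take the nine wells. Count both populations after they recover from sorting, and adjust each to 0.3 million cells/ml, where counting errors should barely affect size. Measure at least 50 aggregates per region, and repeat with independent preparations.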